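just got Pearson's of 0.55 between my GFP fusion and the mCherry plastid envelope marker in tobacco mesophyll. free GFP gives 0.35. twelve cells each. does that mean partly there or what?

Not on its own. A value of 0.55 could reflect partial envelope targeting, but a cytosolic or ER protein could give it too, because mesophyll cytoplasm is squeezed around the chloroplasts in a layer the confocal barely resolves. That is probably why free GFP reaches 0.35. Chloroplast autofluorescence can also form a green rim, which could raise the score if your fusion is dimmer than free GFP. Pearson's measures how well the intensities vary together, so it doesn't tell you what fraction of the protein is there.

I'd start with the images you already have:

- Plot all twelve values per group and check that the gap holds across plants. Cells from one leaf aren't independent replicates, so aim for about ten cells from each of three infiltrations and compare the infiltration means.
- Draw line profiles across chloroplast edges, especially those facing the vacuole or a neighbouring chloroplast. Envelope GFP should peak with mCherry all the way round, though an autofluorescent rim can too, whereas cytosolic GFP tends to be patchy and offset outwards.
- Look away from the chloroplasts. Signal in cytoplasmic strands or the nucleus indicates a soluble pool, while a network suggests ER.
- Use the same rule for regions and background subtraction in both groups. Free GFP's bright nucleus can lower its score and exaggerate the gap.

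Next time, add a known envelope protein tagged with GFP to show what full colocalization scores on your system. Scan sequentially at one Airy unit without saturation, collecting about 500 to 530 nm for GFP and 590 to 630 nm for mCherry. These windows don't exclude all chloroplast background, so check for rims and bleed-through with singly labelled and uninfiltrated leaves at identical settings. Choose modestly expressing cells, since overexpression distorts the envelope. Before calling a ring envelope, confirm that its fluorescence lifetime or spectrum matches GFP.

If it stays ambiguous, gently burst protoplasts or isolate intact chloroplasts. An envelope ring should remain while free GFP washes away, though adhering ER and autofluorescence can persist. An anti-GFP blot will also show whether cleaved GFP is diluting a real envelope signal.

For now, I'd report that the fusion correlates more with the marker than free GFP does, with envelope localization unconfirmed.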